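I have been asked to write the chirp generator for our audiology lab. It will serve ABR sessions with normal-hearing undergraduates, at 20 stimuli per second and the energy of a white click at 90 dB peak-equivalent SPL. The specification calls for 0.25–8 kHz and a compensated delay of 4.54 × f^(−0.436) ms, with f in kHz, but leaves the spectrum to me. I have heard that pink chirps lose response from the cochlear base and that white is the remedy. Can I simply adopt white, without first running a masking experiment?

Yes. Our listeners, level, rate and delay curve are exactly the conditions under which white gives the greater benefit.

I should write down what happens, so that nobody later tilts the spectrum as an improvement. A chirp sends low frequencies early to offset the travelling-wave delay. If that merely slid each region's response along the time axis, spending more energy on the widely dispersed low frequencies would make sense. But the response below 0.5 kHz grows by around 40% over a matched click whether the spectrum is white or pink. Pink also cuts the higher bands, by up to a third at the base, while white leaves them about the same. White therefore delivers a substantial wave-V gain and a smaller wave-I gain, whereas pink delivers much less for V and next to none for I.

Most likely, strong low frequencies drive the base as well, and the sweep separates that drive from the high-frequency one, so the two add poorly. Adaptation or suppression by the early part of the sweep is the runner-up explanation. My choice is the same under each.

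The code needs to do the following.

1. Set a flat magnitude spectrum from 0.25 to 8 kHz.
2. Give each frequency a group delay equal to a constant minus 4.54 × f^(−0.436) ms, so that the lows come first. Integrate that delay over angular frequency, negate it to get the phase, and take the inverse transform.
3. Build a click with the same magnitudes and no sweep.
4. Calibrate the click to 90 dB peak-equivalent SPL, and scale the chirp to equal energy, not equal peak.
5. Present both at 20 per second, so that benefit is judged from two real recordings.

A masking check would be called for if someone needed a tilt, or wanted to replace an established protocol at another level or slope, or for infants or people with hearing loss. This job involves none of those, so I will code white now.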